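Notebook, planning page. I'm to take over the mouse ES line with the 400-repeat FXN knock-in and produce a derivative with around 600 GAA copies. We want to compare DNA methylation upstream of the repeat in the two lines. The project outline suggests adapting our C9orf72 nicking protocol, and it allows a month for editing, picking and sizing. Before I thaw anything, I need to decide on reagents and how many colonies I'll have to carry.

The reagent that matters most is the enzyme, and I need wild-type Cas9. Nicking appeals to me because it expands C9orf72 without damaging the flanks, but at a 400-copy FXN tract in mouse ES cells it yields no detectable expansions. One double-strand break beside the tract does work. My instinct says a cut would wreck so long a repeat, yet about nine clones in ten retain their length, and a few percent gain roughly 100–240 copies. That would put me at about 500–640, so only some of my hits will be near 600.

Other labs' results are mixed, so I'll make the first run a check of the yield in our line. This is my schedule.

1. Beforehand, I'll save parental DNA and make sure that my PCR spans the whole tract. I'll order one guide that cuts 13 bp downstream.
2. On day zero, I'll precomplex 122 pmol of wild-type Cas9 with 230 pmol of guide RNA and electroporate two million cells. I'll also run a mock and a D10A sample with that same guide.
3. On day two, I'll replate from feeders onto gelatin.
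4. On day ten, I'll pick about 96 colonies from each treatment, plus about 200 spare cut colonies to freeze. A single plate can miss a rate of a few percent.
5. I'll run each PCR beside the parent. An empty lane will mean repeating the reaction, however tempting it is to imagine an allele too long to amplify.
6. I'll confirm longer products by long-read sequencing.
7. I'll read both flanks, since cutting may leave small indels that would muddy the methylation comparison.

I won't give up on the guide until I've sized about 300 cut clones. I'm rewriting the outline around wild-type Cas9, and I'll keep the confirmed clone closest to 600 copies that has clean flanks.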